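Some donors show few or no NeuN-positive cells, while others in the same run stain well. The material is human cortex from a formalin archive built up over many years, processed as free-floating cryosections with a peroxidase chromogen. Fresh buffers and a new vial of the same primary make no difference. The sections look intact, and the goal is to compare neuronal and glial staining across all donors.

Change to a NeuN antibody that works in tissue fixed as long as yours, starting with mouse monoclonal Abcam ab104224. It can label cortex after twenty years in formalin. Rabbit monoclonal ab177487 is suitable at one year but may give nearly empty sections at five and beyond. A fresh vial has the same limitation, and neither reputation nor clonality identifies a good replacement.

**Confirm the cause.** Sort the donors by time in fixative. If the blanks are the older specimens and cresyl violet shows neurons in them, suspect detection failure.

**Repeat the stain.**

1. Cut 50-μm pilot sections from the blocks with the longest and shortest fixation.
2. Transfer them to tubes containing 10 mM citrate and 0.05% Tween 20 at pH 6.0. Stand these in boiling water for 20 minutes, then chill on ice.
3. Quench endogenous peroxidase and permeabilize for one hour in 50% ethanol.
4. Block with 10% goat serum and 1% albumin for two hours.
5. Leave in ab104224, initially at 1:5,000, at room temperature for 18 hours.
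6. Incubate for one hour in 1:200 biotinylated anti-mouse IgG and another in avidin-biotin complex.
7. Watch both pilots develop in glucose oxidase-nickel-DAB, allowing around ten minutes. Use the chosen time for all later sections.

Successful staining marks nuclei and some cytoplasm throughout the gray matter, although old specimens may remain paler.

**Protect the comparison.** Long fixation lowers NeuN, Iba1, Nissl and Luxol fast blue intensity, yet it can raise GFAP. Do not normalize to Nissl or apply one correction to everything. Keep imaging settings constant, calculate donor means, and regress each stain on fixation years. Balance the groups for duration, or enter it as a covariate.

**Know the limits.** Support comes from a small amount of prefrontal tissue, and results elsewhere are mixed. Let your pilot decide, and validate separately for paraffin or fluorescence.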